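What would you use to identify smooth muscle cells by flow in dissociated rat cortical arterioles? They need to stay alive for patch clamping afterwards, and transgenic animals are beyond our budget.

I'd sort viable CD146-positive, CD31-negative, CD45-negative cells, then pick the spindle-shaped or curled ones at the rig. CD146 labels both mural cells and endothelium, so the CD31 exclusion is essential. Alpha smooth muscle actin and Myh11 staining require permeabilisation, so save those for validating a fixed aliquot.

- Start with dissected arterioles, because pericytes share this surface profile. Papain at about 0.5 to 1 mg/ml with 1 mg/ml DTT for 15 minutes, then collagenase at 1 mg/ml for 5 to 10 minutes, is a reasonable starting digest at 37°C in low-calcium solution.
- Stain for 20 to 30 minutes on ice with titrated, directly conjugated, rat-reactive antibodies, such as TLD-3A12 for CD31 and OX-1 for CD45. Add DAPI to exclude dead cells, and check that your epitopes survive digestion.
- Use a 100 to 130 µm nozzle at 20 psi or less. Keep the scatter and singlet gates generous, since elongated myocytes can resemble doublets.
- Collect into cold, low-calcium HEPES saline with 0.1% BSA. Let the cells settle on glass for 20 to 30 minutes, restore calcium gradually in BSA-free solution, and record within about six hours.

Griffonia simplicifolia lectin-FITC is a cheap alternative to CD146. Although an endothelial marker in mouse brain, it can label smooth muscle and spare endothelium in rat brain arterioles dissociated with Liberase TM and trypsin. This may not hold in every lab or with papain, so first co-stain with CD31 and look for two separate populations. Then sort lectin-positive, CD31-negative, CD11b-negative cells, since myeloid cells also bind it. Keep some calcium in the staining buffer.

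If CD146 staining is weak, you can also try an antibody against extracellular PDGFR beta, although it also labels pericytes and fibroblasts. Alternatively, collect the CD31/CD45 double-negative fraction, which is cheaper and leaves your cells unlabelled, at some cost in purity.

On the first run, stain some sorted cells for Myh11 or calponin and check that others contract in 60 mM potassium with calcium present. Patch a few unstained, unsorted cells too, to see whether labelling or sorting harms your seals or currents.

If you only need a handful of recordings a day, or yields are poor, skip the sorter. Arteriolar myocytes are routinely picked by shape straight from the digest, and usually patch better that way.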